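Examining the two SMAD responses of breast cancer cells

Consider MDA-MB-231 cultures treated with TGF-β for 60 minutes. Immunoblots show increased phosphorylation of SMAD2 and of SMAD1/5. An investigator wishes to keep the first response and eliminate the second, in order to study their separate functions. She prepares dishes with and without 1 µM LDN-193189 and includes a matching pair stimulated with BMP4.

These bands arise from linked kinases. TGFBR1 phosphorylates SMAD2 and also activates ACVR1, which phosphorylates SMAD1/5. Although LDN-193189 inhibits ACVR1, she should expect it merely to weaken the TGF-β-induced band while abolishing the BMP4 response. The residue implies neither a bad drug nor a dispensable ACVR1. One unproven explanation is that the inhibited receptor still docks SMAD1/5 beside TGFBR1.

Complete suppression calls for 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. Such mild TGFBR1 inhibition largely spares SMAD2, whereas the standard 10 µM blocks both responses.

To set the dose, sample at the signal's peak and compare the combination with each single agent, vehicle, 10 µM SB-431542 and unstimulated cells. Express normalized intensities as (inhibited − unstimulated) / (TGF-β alone − unstimulated). The right dose is the smallest that takes phospho-SMAD1/5 to zero on this scale while leaving phospho-SMAD2 near one, and it must be found for each line. ID1 and ID3 should then lose most of their induction. Loss of JUNB induction indicates too much SB-431542.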